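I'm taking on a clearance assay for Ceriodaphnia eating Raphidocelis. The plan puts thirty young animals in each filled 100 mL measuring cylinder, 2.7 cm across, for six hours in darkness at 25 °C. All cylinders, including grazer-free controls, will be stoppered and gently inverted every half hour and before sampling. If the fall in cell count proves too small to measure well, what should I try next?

Most people would suspect settling algae, but the regular inversions should keep the cells within reach.

What stands out to me is the space these animals must feed in, which is nearly all vertical. Where a creature gathers food on the move, the outline of its enclosure can affect how it moves and therefore how much it gathers. Blanks can't reveal this, because they contain nothing whose behaviour could change.

My water column will be about 17 cm deep, over six times its width. Young Daphnia and Moina swim more slowly and clear less when that ratio rises only from about 0.3 to 0.9, probably because they climb and rest more and meet less food. Ceriodaphnia is a close relative, but this is another genus in a far taller column, so I have only a suspicion and no estimate of size. If it holds, a longer incubation might give me a tidy number that still makes these animals look like poor grazers.

My next move would therefore be to lower the depth-to-diameter ratio at the same volume. A dish 6.8 cm across holds 100 mL at about 2.8 cm, a ratio of 0.4. I'd run dishes and cylinders together, six grazed and six grazer-free of each, matching animal size, numbers and starting food, and using one gentle mixing method for both. If shape matters, the dishes should give higher clearance while oxygen and control counts agree. In that case I'll adopt them and report depth and diameter with every rate.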